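Seeing a supposed stress dye fade in drug-treated tumour spheroids, you might decide that the drug relieves stress. But LysoTracker Deep Red stains the living outer layers, and treated spheroids have less living tissue. Any total combines how many units there are with how much each contributes, and cannot tell you which changed.

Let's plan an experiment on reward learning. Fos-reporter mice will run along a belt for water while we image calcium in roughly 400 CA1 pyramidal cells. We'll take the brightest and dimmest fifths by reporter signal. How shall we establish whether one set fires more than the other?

We have a total again. Spikes replace living cells as the units, and transient size replaces brightness per cell. This time we want the count, and it's the brightness that interferes. You can measure a spheroid's size from its picture, but counting spikes independently takes an electrode.

In slices, Fos-induced cells produce smaller transients per spike, for reasons unknown, while their kinetics and electrical properties look ordinary. Common inference settings will therefore probably miss more of their spikes, and a tie would suggest that they fire more, or in a different pattern.

So patch neighbouring cells from both sets, and image while triggering single spikes and bursts. Take the high-to-low ratio of integrated signal per spike. Provided responses are roughly linear, divide the corresponding ratio of signal per second on the belt by that number.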